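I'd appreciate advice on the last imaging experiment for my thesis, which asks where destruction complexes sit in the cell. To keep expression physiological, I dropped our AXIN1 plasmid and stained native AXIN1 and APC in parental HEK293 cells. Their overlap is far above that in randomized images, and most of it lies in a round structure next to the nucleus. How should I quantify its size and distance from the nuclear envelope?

Find out first whether that structure contains E1B-55k. Dropping the plasmid removed one source of artificial puncta, but HEK293 cells have another built in. Their adenoviral E1B-55k concentrates native AXIN1, APC, DVL2 and tankyrase, most often in a single perinuclear body measuring 1–4 µm. It passes randomization tests because the overlap is real, and it could dominate both of your measurements.

The location is not proof, as AXIN1 can sit there in other cell types. Nor do all groups find prominent bodies, so let your own cells answer the question.

Begin with a triple stain for E1B-55k, AXIN1 and APC. If host species conflict, use labeled primaries, or pair E1B-55k with AXIN1 on parallel coverslips. Stain an E1B-55k-negative line too, and use it to set the cutoff.

Segment the E1B-55k volume and fill its interior. The protein forms a coat roughly 220 nm thick, so an unfilled mask can miss the AXIN1 inside, although your confocal may not resolve the hollow. Match the margin to your resolution and registration error, and look through the results, because this rule is not yet benchmarked.

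Report sizes and distances for mask-overlapping objects as their own class. Exclude them before setting detection levels for everything else. Treat the remaining foci as candidates, and measure diffuse signal as well, since native complexes may be unresolvable.

Then transfect two independent siRNAs against E1B-55k, with a nontargeting control, and verify the loss by immunoblot around 72 hours later. Analyze 100 or more cells per condition. With good depletion, expect most E1B-dependent spheres to disappear, and add any residual rods to the mask.

Finally, map the foci in an unrelated line that has intact WNT signaling and lacks E1B-55k. Sequestration can distort what remains outside your mask, so base the chapter's general conclusion on what holds there.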